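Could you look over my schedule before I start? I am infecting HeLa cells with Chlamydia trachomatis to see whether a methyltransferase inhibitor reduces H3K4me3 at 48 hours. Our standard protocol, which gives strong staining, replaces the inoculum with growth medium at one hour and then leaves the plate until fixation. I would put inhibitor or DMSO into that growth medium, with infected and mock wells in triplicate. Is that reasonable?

Yes, your schedule is sound. Delivering a drug in new medium becomes a concern when it introduces a feed partway through infection. A change at around 24 hours partly suppresses the hypermethylation seen the next day, even in vehicle wells. For that schedule, I would add stock to the old medium and reserve untouched wells.

Your drug goes in when the inoculum comes off, a change already built into the protocol that gives you strong staining. There is no additional feed, and the medium ages just as it normally does.

Prepare both media from one batch with equal DMSO, apply your usual volume at one hour, and incubate until fixation. When imaging, exclude inclusions from the DAPI mask. Report per-nucleus intensity and the share of nuclei brighter than twice the corresponding mock average. Check that infected DMSO wells show the familiar increase, then compare the inhibitor against them.

Do quantify inclusion fluorescence as well. The drug is present for nearly the whole infection, and any slowing of bacterial growth could itself reduce H3K4me3.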